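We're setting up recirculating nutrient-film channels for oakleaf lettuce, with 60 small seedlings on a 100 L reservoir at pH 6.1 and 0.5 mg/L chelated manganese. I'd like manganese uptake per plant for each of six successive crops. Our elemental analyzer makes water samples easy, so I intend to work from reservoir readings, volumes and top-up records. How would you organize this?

Analyze plants from the first crop before relying on water samples. In nutrient-film lettuce at pH 5.6 to 5.7 and 0.27 mg/L manganese, plant content can match the loss from solution. In closed, aerated deep-water lettuce, about half the supply is found in neither place. I can't predict which your channels will resemble, but the second pattern would double your estimate.

Track manganese and potassium. For each, calculate the loss as measured starting amount plus every addition, pH adjuster included, minus what remains.

At harvest, dry a few complete plants at 80 °C until their weight is steady. Weigh and assay roots, mature leaves, young leaves and stems separately, with a known reference material. Add up dry mass times concentration and scale to 60 plants.

If both elements disagree with the solution totals, examine your volumes and drying. If only manganese is short, keep using tissue values and call the difference unaccounted for. If the totals agree within about 10%, use reservoir data for the other five crops under the same conditions.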